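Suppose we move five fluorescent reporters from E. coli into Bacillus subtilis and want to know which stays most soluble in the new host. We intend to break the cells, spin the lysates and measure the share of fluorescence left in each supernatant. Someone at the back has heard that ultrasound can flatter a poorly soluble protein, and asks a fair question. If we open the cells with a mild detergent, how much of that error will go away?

Most people would just swap methods and consider the error gone, but I can't promise you any percentage. In E. coli, a fluorescent protein can shine while mostly insoluble, and experience at the bench is that sonication can carry aggregates into the supernatant. The size of that effect is uncertain, and labs get different results. Extraction with B-PER detergent is a workable screen there, without having been shown to be better. In Bacillus, take all this as a reason to check.

So divide cultures of a few reporters and a soluble control. Give one half B-PER alone, sonicate the other, and spin both identically. Resuspend each pellet to its supernatant's volume, subtract background, and divide supernatant fluorescence by the sum of both. Watch that control, because unbroken cells also glow in the pellet. If it extracts poorly, improve lysis throughout.

Where sonication gives more, examine both supernatants by size-exclusion chromatography. Extra fluorescent aggregates favor detergent, while extra normal-sized protein suggests that detergent leaves some behind. Choose your lysis on that evidence, and confirm your best reporters on the column.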